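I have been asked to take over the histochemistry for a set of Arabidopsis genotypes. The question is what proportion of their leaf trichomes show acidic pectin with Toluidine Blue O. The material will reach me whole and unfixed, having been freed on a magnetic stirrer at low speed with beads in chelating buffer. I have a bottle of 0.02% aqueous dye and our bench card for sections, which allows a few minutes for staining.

The stirrer decides my schedule. I could follow the card if these cells had been vortexed, but after mild handling most will have taken up little colour by then, and I would record false negatives. The likely explanation, which is not proven, is that undamaged cells admit dye slowly. I will allow an hour.

First I must confirm that every batch gets the same agitation, speed and duration. Then I will combine 20 µL each of rinsed trichomes and dye in capped tubes and keep them dark at room temperature. Since nobody has handed me an established minimum time, I will sample the reference and a few dissimilar genotypes at 5, 30, 60 and 120 minutes, with vortexed cells as a positive control. Everything else gets one time at which all of those have reached a plateau.

I must resist counting only the coloured broken ends, since that would select for injury. Every whole trichome goes into my denominator, and widespread paleness will mean more time in dye before I interpret anything.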